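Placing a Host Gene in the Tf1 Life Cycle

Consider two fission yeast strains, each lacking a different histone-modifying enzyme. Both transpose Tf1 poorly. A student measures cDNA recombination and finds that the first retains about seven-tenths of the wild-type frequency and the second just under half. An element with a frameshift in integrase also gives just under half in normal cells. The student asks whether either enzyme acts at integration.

A reference for failed integration should contain integrase, as both of these strains do. The protein increases recombination without catalysis, possibly by protecting cDNA, although that mechanism is unproven. A frameshift removes this benefit and therefore understates what an otherwise healthy cell should produce.

The student should assay several stable, integration-dead active-site mutants alongside the other strains, using the same reporter and counting recombinants per viable cell in liquid culture. Their mean fraction of wild type is the baseline B. It is about two-thirds for Tf1, but few alleles underlie that value, and it should be measured afresh. Each host mutant's fraction R is then divided by B, with a cutoff for R placed slightly under B to allow for scatter.

The first strain has R/B near one. It remains a late-step candidate, provided neither Gag nor integrase is reduced twofold or more and mature cDNA is normal. The second, despite its neat agreement with the frameshift, lacks about a third of the expected signal. Its defect cannot be assigned to integration alone, and expression, reverse transcription, nuclear import and recombination itself all need examination.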